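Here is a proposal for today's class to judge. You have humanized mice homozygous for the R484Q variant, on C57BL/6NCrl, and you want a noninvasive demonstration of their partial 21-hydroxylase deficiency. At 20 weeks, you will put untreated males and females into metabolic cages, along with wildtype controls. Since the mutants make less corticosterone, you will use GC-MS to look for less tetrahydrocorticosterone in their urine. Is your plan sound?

It is sound for half your animals. To see something go down, you must first be able to see it in the controls, and wildtype males of this line can give you no tetrahydrocorticosterone peak at all. We don't know why. They may excrete little, or the assay may miss it.

So ask what piles up when this enzyme slows. Progesterone does, and in these mice one of its urinary metabolites, a tetrahydroprogesterone with three added hydroxyl groups, goes up in males and females alike. The placement of those hydroxyls is tentative, but you can still measure the peak.

Keep your cages, collect for 24 hours and freeze at −80 °C. Begin with full scans from three or four mice per sex and genotype, normalized to creatinine. Look at pregnanediol isomers and 11-oxo-pregnanediol too, because an equally good marker with an authentic standard would be preferable.

Unless one of those qualifies, rewrite your proposal around the hydroxylated metabolite, compare within each sex, and let tetrahydrocorticosterone back up the females.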